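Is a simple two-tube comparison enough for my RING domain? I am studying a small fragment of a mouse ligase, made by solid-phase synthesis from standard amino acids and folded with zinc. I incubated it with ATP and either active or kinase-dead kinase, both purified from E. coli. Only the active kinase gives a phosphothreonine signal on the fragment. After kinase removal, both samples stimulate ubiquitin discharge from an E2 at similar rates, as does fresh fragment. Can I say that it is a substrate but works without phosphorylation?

Yes, that reading is sound for this fragment in this assay.

The time to hesitate is when the substrate was itself expressed in cells. Even E. coli has Ser/Thr kinases, and they can apparently put enough phosphate on a recombinant ligase to activate it. You would then have to strip the protein with phosphatase and rephosphorylate it before claiming independence.

Your fragment was assembled chemically from ordinary amino acids, so it never encountered a host kinase. The bacterial origin of your kinase does not change that, and the blank kinase-dead lane argues against a contaminating kinase being responsible for the signal. A phosphatase step would have nothing to remove from your starting fragment.

Go ahead with your comparison. Repeat it with matched amounts of fragment, normalize the blot to loading, and take discharge rates from early time points. Use mass spectrometry if you want to name the site or find out what fraction was modified. Keep the claim to the isolated domain in vitro, since the full-length ligase could be regulated differently in cells.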